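Can a step do more than the job it was given? Crystallographers use a kinase to phosphorylate a peptide tethered to its binding protein. Sometimes the tether fills the binding groove instead, backwards, probably because it too gets phosphorylated. In a blurry map, it passes for the intended peptide. Any vigorous treatment can reach a second susceptible site and make something plausible enough to be misidentified.

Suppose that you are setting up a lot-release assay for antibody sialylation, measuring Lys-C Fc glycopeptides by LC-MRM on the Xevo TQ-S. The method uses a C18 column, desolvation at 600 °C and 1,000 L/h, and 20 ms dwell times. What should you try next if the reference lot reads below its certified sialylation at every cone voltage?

This method exposes a fragile molecule to harsh conditions before identifying it. Such exposure can turn one expected form into another, so that the first reads low and the second high. Here the heated spray corresponds to the kinase, the sialic acid linkage to the tether's extra site, and a smaller glycoform to the deceptive map. A good lot could fail.

A tether can be redesigned, but your analyte cannot, so soften the treatment. On this instrument, heat, gas flow and, less strongly, capillary voltage can govern fragmentation, probably because it occurs during spraying and drying. A flat cone ramp does not exclude it.

1. Separate the native smaller form chromatographically. At the sialylated parent's retention time, measure its area P and the area D of the form lacking one sialic acid.
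2. Start near 350–450 °C, 400 L/h and 3 kV, and vary all three in a factorial design.
3. Choose settings that minimize D/(D + P) while leaving adequate parent signal.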